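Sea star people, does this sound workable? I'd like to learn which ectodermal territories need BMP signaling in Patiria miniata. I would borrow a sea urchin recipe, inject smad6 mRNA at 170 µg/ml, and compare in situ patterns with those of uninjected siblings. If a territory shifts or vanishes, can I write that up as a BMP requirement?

First show that your injection leaves Nodal signaling working. In the urchin Paracentrotus lividus, smad6 mRNA mimics BMP knockdown below about 180 µg/ml, but above about 220 µg/ml it suppresses Nodal targets too. The ciliary band marker onecut/hnf6 then fills the ectoderm instead of expanding just dorsally. Whether sea stars behave this way is an open question, so those numbers cannot vouch for your dose. If they do, you could credit BMP with territories that really need Nodal.

Choose one BMP target and one direct Nodal target validated in Patiria. The Paracentrotus pair is msx and chordin, respectively. Inject a few concentrations and stain for both targets at stages when uninjected siblings show crisp, localized expression. Give the Nodal target the most weight. In Paracentrotus, msx goes away under either block, so its loss alone cannot demonstrate selectivity.

If your Nodal target dims, inject less or use a morpholino against your species' BMP receptor Alk3/6. If neither target changes, check the transcript or inject more, then repeat the stains. Map your territories at a dose that eliminates the BMP target and leaves the Nodal target normal.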